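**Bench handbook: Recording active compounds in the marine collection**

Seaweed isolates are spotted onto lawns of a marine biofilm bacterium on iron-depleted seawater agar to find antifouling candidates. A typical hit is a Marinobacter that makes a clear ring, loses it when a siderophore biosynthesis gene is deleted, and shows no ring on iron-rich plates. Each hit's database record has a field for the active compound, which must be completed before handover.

Enter "unidentified" until you have tested the siderophore itself. Deletion and iron disable one pathway, which other antimicrobials may also need.

1. Assay HPLC-pure siderophore under the original screening conditions, bracketing the isolate's output and including solvent and iron-loaded controls. Inhibition only at excessive doses cannot explain the ring.
2. Measure siderophore and activity across low-iron media and inactive mutants, because abundant production without inhibition suggests it is insufficient. Keep the assay agar constant, since medium affects sensitivity.
3. Enter its name only when realistic doses recreate the ring and activity co-purifies, as this ties the effect to the molecule.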